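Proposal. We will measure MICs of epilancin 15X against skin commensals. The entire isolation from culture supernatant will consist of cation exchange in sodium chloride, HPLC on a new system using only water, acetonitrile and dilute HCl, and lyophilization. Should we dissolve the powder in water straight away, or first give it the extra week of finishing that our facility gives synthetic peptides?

Review. A charged compound keeps counterions from its purification, and these can influence a bioassay. For epilancin 15X, trifluoroacetate retained from HPLC raises MICs markedly, by an unknown mechanism. That is why material purified with TFA is lyophilized from 2 mM HCl at least three times before use.

The problem requires contact with TFA, however, and your route has none. Your peptide will come off the column as the chloride, so further rounds would cost time and material to yield the same salt. Take the first option. Dissolve the powder in sterile water, measure its concentration and prepare your twofold dilutions.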